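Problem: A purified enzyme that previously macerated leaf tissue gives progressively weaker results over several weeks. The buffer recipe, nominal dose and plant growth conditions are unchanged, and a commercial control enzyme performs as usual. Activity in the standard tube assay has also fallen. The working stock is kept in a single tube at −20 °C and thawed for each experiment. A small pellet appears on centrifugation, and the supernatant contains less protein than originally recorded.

Repeated freezing and thawing is most likely aggregating the enzyme, so each nominal dose contains less active protein.

1. Confirm by running the pellet and supernatant on SDS-PAGE. Full-length enzyme in the pellet supports aggregation, while smaller fragments suggest proteolysis, calling for repurification with inhibitors.
2. Make a fresh prep, add 10 to 20% glycerol, snap-freeze single-use aliquots in low-binding tubes and store at −80 °C. Alternatively, use 50% glycerol in a −20 °C freezer without automatic defrost, matching the glycerol in leaf controls.
3. Assay one aliquot before and after freezing. If activity drops, replace any phosphate buffer with HEPES, or try short-term storage at 4 °C.

Meanwhile, use the cleared supernatant for pilot work, dosed by freshly measured activity, and repeat any important comparisons made during the decline.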